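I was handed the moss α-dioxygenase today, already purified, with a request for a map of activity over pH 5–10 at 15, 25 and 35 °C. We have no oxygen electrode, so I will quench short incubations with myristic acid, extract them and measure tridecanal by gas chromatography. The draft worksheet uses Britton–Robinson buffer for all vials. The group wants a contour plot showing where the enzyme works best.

That buffer worries me, because it contains phosphate. Enzymes of this family can lose much of their activity in phosphate, whether I measure oxygen or aldehyde. If the loss varies with pH, my contours could show a ridge that belongs to the buffer, and rescaling would not remove it. I won't switch to PIPES, HEPES or MOPS, which may inhibit too, and MES and TAPS are unproven.

First, I need separate 0.2 M stocks to dilute to 0.1 M. For 100 mL, that means 1.64 g anhydrous sodium acetate with HCl for pH 5–6, 2.42 g Tris base with HCl for 7–9, and 1.50 g glycine with NaOH for 9–10. I'll titrate a set at each temperature.

Next comes a benchmark in Tris at pH 7 and 25 °C, with 2 mm-independent dosing replaced by a fixed 2 mM myristic acid and 1% (v/v) Triton X-100, since detergent boosts measured activity. I'll sample early enough that product still accumulates linearly.

Then I'll run Tris beside glycine at pH 9. So few homologues have been checked that I can't assume they agree. Any other buffer gets spiked into the benchmark at increasing levels, with pH and ionic strength held equal. If rates slide by more than my replicates differ, it's out.

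Will the pH hold? Capacity is 2.3 × C × f × (1 − f), with C the concentration and f = 1/(1 + 10^(pKa − pH)). At 25 °C, I get about 12 mM per pH unit for acetate at 6 and 17 for Tris at 7. That should cover turnover of roughly 0.25 mM dissolved oxygen, but I'll read the pH initially and just before quenching. I'll skip 6.5, where both are poor.

Finally, I'll graph each buffer separately before attempting contours, leave any jumps unsmoothed, and retest a tight optimum in a second buffer. Weak activity at pH 5 might partly mean undissolved substrate.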